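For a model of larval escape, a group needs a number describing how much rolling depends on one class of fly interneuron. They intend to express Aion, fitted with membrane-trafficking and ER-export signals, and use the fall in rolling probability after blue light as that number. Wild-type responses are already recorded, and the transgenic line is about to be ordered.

Most people would order 20×UAS to maximise inhibition. Let normal rolling probability be P, the loss from expression alone be D, and lit rolling be L. The measured fall is (P − D) − L, which understates P − L by D. Trafficking-enhanced Aion needs less expression than its parent, and excess can make D substantial.

Order 5×UAS instead. Because D is poorly characterised across circuits, estimate it by comparing dark-reared, retinal-fed larvae with parental and no-retinal controls. Fit the model only when D is negligible and light clearly suppresses rolling.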